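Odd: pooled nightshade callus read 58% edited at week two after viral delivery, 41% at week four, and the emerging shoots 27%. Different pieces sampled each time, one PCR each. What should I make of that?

I wouldn't call it a decline yet. Callus is a patchwork of edited and unedited clones, so different pieces with one PCR each could easily give 58% and 41%. Shoots are also a different population, each arising from one or a few cells, so a small pool can land at 27% by chance.

If the trend is real, edits aren't reverting. More likely, uninfected cells are outgrowing or regenerating better than heavily infected ones. That can leave shoots well below the starting tissue, though how far depends on the virus and host, so regenerate more than the callus figure suggests. The knockout itself could also impair growth, in which case frameshifts should fall relative to in-frame edits in the data you already have.

The quickest check is to repeat the PCR in triplicate on your saved DNA, then extract five or so separate pieces of current callus. Scatter among repeats means assay noise, while wide scatter among pieces means sampling could explain the drop. A guide against a neutral locus would later separate a cost of infection from a cost of the knockout.

Meanwhile, keep going and genotype 20 to 30 shoots individually. A pooled 27% could mean about a quarter are fully edited, about half are heterozygous if diploid, or many are chimeric, and the first two are perfectly workable. If you find mostly chimeras, regenerate again from their best leaves. Next time, start from the most highly edited tissue and keep the callus phase short.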